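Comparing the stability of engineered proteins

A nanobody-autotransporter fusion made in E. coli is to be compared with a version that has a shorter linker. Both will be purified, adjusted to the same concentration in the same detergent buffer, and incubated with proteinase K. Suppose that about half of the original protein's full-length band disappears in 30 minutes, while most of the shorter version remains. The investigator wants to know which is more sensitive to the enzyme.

The original fusion is the more protease-sensitive under these conditions, and its band loss can be read directly.

A similar-looking result needs more care when living cells are digested to locate a protein. In E. coli MC1061 producing nanobody-autotransporter fusions, almost half of the periplasmic chaperone SurA can vanish even though OmpA persists. A claim of surface display therefore rests on loss well beyond that of a soluble periplasmic marker, backed by surface staining. Purified proteins, however, have no cell envelope around them, and this comparison makes no claim about location. A periplasmic marker would have nothing to report.

Carry out an ordinary time course. Give both proteins the same ratio of enzyme to substrate at the same temperature, and include an enzyme-free tube of each. Withdraw aliquots at fixed times, stop them with PMSF, and separate them by SDS-PAGE. Divide each full-length band by its enzyme-free counterpart and plot the fraction remaining against time. Rank the proteins by how quickly that fraction declines, and select the slower one if resistance is the goal.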